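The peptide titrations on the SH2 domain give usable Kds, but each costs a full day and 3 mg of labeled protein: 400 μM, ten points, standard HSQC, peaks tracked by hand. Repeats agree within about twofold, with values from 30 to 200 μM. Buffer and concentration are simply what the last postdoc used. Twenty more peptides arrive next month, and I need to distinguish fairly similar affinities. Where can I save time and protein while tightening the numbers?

Drop the protein to about 50 μM. At 400 μM you are well above your Kds, so the curves mostly report stoichiometry, and small concentration errors become large Kd errors. A 500 μL sample then needs about 0.35 mg, or a third of that in a 3 mm tube. On a cryoprobe, SOFAST-HMQC should take 10 to 20 minutes per point, giving two or three titrations a day. With a room-temperature probe, use 100 μM and longer runs.

Keep about eight points, such as 0, 25, 50, 100, 200, 400, 800 and 1500 μM peptide, stopping earlier for tight binders. With a sample changer, mix these from free and peptide-saturated stocks at equal protein concentration and run them overnight.

Measure each peptide stock by A280 where the sequence allows, or by quantitative 1D NMR, since weighing can be off by 30% and that error passes straight into the Kd. Readjust the stock pH too, because residual TFA causes shifts that mimic binding. If your buffer is phosphate, replace it, as it competes for the phosphotyrosine pocket. I'd try 20 mM HEPES, 100 mM NaCl and 1 mM TCEP at pH 7.0 and 25 °C. Expect the Kds to change.

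Track peaks semi-automatically in CcpNmr Analysis and fit five to ten together to the quadratic binding equation with one shared Kd. If peaks broaden midway, use TITAN lineshape fitting. Before the peptides arrive, run a known one in triplicate, then keep it as your reference for each protein batch. Agreement within about 20% is a realistic goal.

If you only need affinities, competition fluorescence polarization can rank all twenty in a day with unlabeled protein, once you have a tight-binding fluorescent probe. I'd use that if available and save NMR for close pairs and checking the binding site.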